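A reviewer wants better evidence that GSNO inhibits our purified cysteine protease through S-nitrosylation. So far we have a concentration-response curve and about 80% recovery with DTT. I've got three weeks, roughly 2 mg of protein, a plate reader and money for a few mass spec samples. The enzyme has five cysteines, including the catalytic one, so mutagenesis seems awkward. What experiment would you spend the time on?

I'd do intact-protein mass spectrometry with matched activity measurements. DTT reverses both S-nitrosylation and S-glutathionylation, and GSNO can cause either, but mass separates them: each NO adds 29 Da and each glutathione adds 305 Da.

Submit four samples of about 20 to 50 µg: untreated, GSNO-treated, GSNO followed by DTT, and enzyme blocked with a small active-site inhibitor such as E-64, if suitable, before GSNO. Losing one NO adduct with the blocker points to the catalytic cysteine without mutagenesis. If you can afford a fifth, run the blocker alone.

Remove reductant first, treat for about 30 minutes at a concentration giving 80 to 90% inhibition, then desalt and assay an aliquot. Work in dim light with 0.1 to 1 mM EDTA and run samples promptly. Ask for gentle electrospray conditions, since NO is easily lost in the source and generally doesn't survive MALDI.

Meanwhile, test whether ascorbate restores activity, as this favours nitrosylation. If the adduct proves too fragile, use a Saville assay on thoroughly desalted protein, with and without mercuric chloride and with a protein-free GSNO desalting blank. Budget a few hundred micrograms for that. If you mainly find 305 Da additions, revise the claim to glutathionylation.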